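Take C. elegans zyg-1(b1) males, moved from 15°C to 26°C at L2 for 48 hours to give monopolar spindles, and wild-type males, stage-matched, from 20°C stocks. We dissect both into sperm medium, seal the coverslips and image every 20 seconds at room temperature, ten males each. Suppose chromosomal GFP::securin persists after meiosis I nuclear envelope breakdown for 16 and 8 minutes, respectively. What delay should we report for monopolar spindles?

Let's follow the securin. It is made in the developing spermatocyte, appears on chromosomes, and disappears once the anaphase-promoting complex marks it for the proteasome. A monopolar spindle could prolong that interval through the spindle checkpoint. But our mutant cells built their chromosomes and degradation machinery during two days at 26°C, while our controls built theirs at 20°C. We have changed both the spindle and the thermal history.

Could that history matter enough? At 26°C we are near the upper limit for fertility, and spermatogenesis is particularly heat sensitive. Lasting changes in chromosome organisation or protein turnover could shift securin timing even with a bipolar spindle. Heat would have to double the normal interval to explain everything, which seems less likely than a partial contribution. However, a shift of only two minutes changes our answer by a quarter, and that is quite plausible. If warmed wild type took 12 minutes, our delay would halve.

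Next we dissect and mount. Such a small volume reaches room temperature quickly, so residual warmth hardly matters, but cooling does not undo the previous two days. Finally, we turn fluorescence into a disappearance time. Bleaching could remove signal while securin remains, but with identical imaging it would tend to shorten the longer interval and would not create this gap.

So we can report an observed difference of 8 minutes, but we cannot yet assign that number to monopolar spindles. We need wild-type males carrying the same reporter, raised at 15°C, shifted at L2 to 26°C for 48 hours and imaged alongside the mutants. The delay to report is 16 minutes minus their interval, using mutant cells confirmed to be monopolar.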